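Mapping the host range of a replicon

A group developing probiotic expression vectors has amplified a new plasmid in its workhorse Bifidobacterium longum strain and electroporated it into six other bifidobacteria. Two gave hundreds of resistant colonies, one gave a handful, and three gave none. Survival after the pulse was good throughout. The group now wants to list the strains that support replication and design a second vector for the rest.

An empty plate cannot distinguish failure to replicate from destruction on entry. Every recipient here received DNA bearing the workhorse's methylation, which cannot be counted on for even partial protection. Restriction systems are strain-specific, and foreign methylation can lower yields below those of unmethylated DNA, even within one species. Cleavage by methylation-dependent enzymes is the likely reason, though the extent of the problem remains uncertain.

Before assigning host range, proceed as follows.

1. Purify the verified plasmid from dam⁻ dcm⁻ E. coli. Where a recipient has its own restriction-deficient, normally methylating derivative, prefer that source.
2. Split one batch of each recipient among equal amounts of the old and new preparations, in triplicate, and include cells without DNA.
3. Express each result as colonies divided by the product of micrograms added and fraction plated.

Confirmed transformants from the new preparation remove that strain from the redesign list. Persistent negatives remain ambiguous, because unmethylated DNA can still be restricted. Consider removing recognition sites or building a matched donor for those strains. If the replicon truly is incompatible, no change of source will help.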